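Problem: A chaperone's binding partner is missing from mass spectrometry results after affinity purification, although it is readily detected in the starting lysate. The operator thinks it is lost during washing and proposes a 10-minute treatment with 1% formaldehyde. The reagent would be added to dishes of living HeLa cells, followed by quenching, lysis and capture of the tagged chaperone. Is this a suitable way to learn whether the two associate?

Fix the cells with 1% formaldehyde for 10 minutes as proposed, then quench, lyse and capture as usual, alongside an untagged control. This dose causes trouble when applied to purified proteins in solution, which it can aggregate within minutes. Those samples call for 1-10 mM BS³ or brief treatment with 0.1% formaldehyde. Here the proteins are still inside cells during fixation, where crowding probably restrains them, and purification comes after quenching. The limits for purified protein therefore do not apply, and lowering the dose could simply capture less of the partner.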